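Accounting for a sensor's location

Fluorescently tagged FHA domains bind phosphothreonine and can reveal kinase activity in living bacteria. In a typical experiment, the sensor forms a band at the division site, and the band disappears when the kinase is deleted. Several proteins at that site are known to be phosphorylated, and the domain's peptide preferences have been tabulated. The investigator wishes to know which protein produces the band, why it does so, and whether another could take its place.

Peptide preferences, including the +3 residue, cannot settle these questions alone. A whole protein may offer a second binding surface, or dominate because its phosphosite is plentiful or exposed. Transplanting a motif may therefore neither free the sensor nor redirect it.

1. Identify the recruiter by replacing each candidate threonine with alanine. Check morphology in the working medium.
2. Image FHA domains with differing preferences. Convergence on one substrate suggests phosphosite availability.
3. Use motif swaps as a diagnostic, confirming that both chimeras stay phosphorylated.
4. Model the domain with each entire phosphoprotein, for example in AlphaFold3. Compare interfaces and predicted aligned errors, since non-recruiters can dock just as confidently. Seek contacts unique to the recruiter, including beyond the usual binding loops.
5. Most importantly, mutate the predicted contact on the substrate, on the sensor, and on both. Weaker recruitment from either side supports the contact, provided phosphorylation and sensor abundance are unchanged and no bright aggregates form.

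Support for this approach is narrow and rests on imaging and prediction. Retargeting remains unproven, so require any new signal to depend on the kinase and the new threonine.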